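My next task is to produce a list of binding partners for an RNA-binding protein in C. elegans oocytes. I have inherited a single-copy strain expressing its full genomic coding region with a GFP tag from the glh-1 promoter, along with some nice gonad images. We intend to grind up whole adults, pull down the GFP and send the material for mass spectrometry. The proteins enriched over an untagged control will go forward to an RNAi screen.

Calling these oocyte partners depends on where the bait is. I cannot infer that from the promoter, because the coding region still has its introns. GATA-factor sites in them could add intestinal expression, although I know of no dependable estimate of how often or how much. Bait in the gut could collect gut proteins, and those would pass my untagged control as convincing hits.

So imaging comes before growing large cultures. I will search the introns on both strands for candidate sites, then view whole adults at long exposure whatever the search finds. From each gut measurement I will subtract the mean of identically imaged, untagged worms of equal age. I will take seriously any residual that stands clear of control variation, belongs to the GFP channel and shows up in another insertion.

In that case I will switch to cDNA with synthetic introns and confirm that its gut signal is gone before making lysate. I will not infer that the endogenous protein is intestinal, since that needs its own test.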